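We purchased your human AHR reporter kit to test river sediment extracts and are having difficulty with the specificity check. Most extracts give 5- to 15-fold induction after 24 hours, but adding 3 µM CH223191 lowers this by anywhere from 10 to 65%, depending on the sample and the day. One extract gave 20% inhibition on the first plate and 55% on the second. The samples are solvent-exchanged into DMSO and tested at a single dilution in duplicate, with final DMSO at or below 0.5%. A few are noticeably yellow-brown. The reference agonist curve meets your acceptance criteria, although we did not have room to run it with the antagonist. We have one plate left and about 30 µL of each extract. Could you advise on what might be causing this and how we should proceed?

The most likely cause is that your extracts are near the top of their response curves, where 3 µM CH223191 is outcompeted. Small dosing differences, with only duplicate wells, can then shift the inhibition considerably. CH223191 also blocks dioxin-like compounds better than many PAHs, which are common in sediment, so partial inhibition does not rule out AHR activation. Colored extracts may additionally quench light or harm cells, although this usually lowers the signal.

Assuming a 96-well plate, we suggest choosing four extracts, including the variable one and a dark one. Test each at your current concentration and at 5- and 25-fold dilutions, with and without 10 µM CH223191, in triplicate. Use the remaining 24 wells for triplicates of vehicle, a half-maximal dose of reference agonist, and an extraction blank, each with and without antagonist, plus maximal agonist and cell-free wells. The reference agonist with antagonist is essential, as it shows whether the block works.

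About 10 µL of each extract is ample. Warm and vortex it, dilute in DMSO, and prepare one mix per dilution to split between the paired wells. Add antagonist an hour beforehand, match total DMSO at no more than 0.5%, and keep the 24-hour exposure. Check for precipitate and cell damage, and remove colored medium before detection if the protocol allows. Calculate inhibition after subtracting the corresponding vehicle signal.

If inhibition improves with dilution, competition was the problem, and you should compare samples in their lower response range. If it stays weak while the reference is blocked, ligand selectivity is more likely. If the reference is not blocked, replace the antagonist stock. A signal that rises on dilution suggests toxicity or other interference.

Keep the remaining extract for follow-up with a broader antagonist, such as 1 µM GNF351. Alternatively, sulfuric acid silica cleanup removes most pigments and PAHs, revealing how much activity comes from persistent dioxin-like compounds.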